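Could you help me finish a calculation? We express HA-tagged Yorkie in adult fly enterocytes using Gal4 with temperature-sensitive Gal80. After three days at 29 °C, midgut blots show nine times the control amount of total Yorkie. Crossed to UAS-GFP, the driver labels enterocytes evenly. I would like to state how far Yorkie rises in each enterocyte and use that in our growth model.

Lysates report only a mean, and uniform GFP does not guarantee uniform Yorkie. Begin by staining for HA in induced and uninduced guts, matching your blot conditions. Identify enterocytes by nuclear dye, including those lacking HA. If all brighten together, ninefold is reasonable. Otherwise, measure the fraction f exceeding the control signal in each gut and estimate responders as 1 + 8/f, assuming similar cells, unchanged nonresponders and a mostly enterocyte lysate. With 40 percent responding, that would be 21-fold. Model the two groups separately, then average their outputs by abundance.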